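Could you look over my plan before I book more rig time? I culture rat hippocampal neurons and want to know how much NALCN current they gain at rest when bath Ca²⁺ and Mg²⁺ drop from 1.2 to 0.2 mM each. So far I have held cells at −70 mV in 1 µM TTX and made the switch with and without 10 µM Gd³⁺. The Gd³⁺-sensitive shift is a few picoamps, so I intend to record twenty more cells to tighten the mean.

Change the protocol first. In neocortical neurons, low divalents can also recruit a voltage-dependent outward current that Gd³⁺ blocks, hiding up to roughly two thirds of NALCN near rest. Extra cells cannot remove that bias. The evidence comes from one preparation, so test yours.

Keeping TTX present, apply 50 ms steps from −100 to −50 mV, 10 mV apart, in all four solutions without leak subtraction. Average each step's last 5 ms and calculate, per cell:

D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)].

If D is linear and extrapolates to zero near 0 mV, your original measurement stands. If it reverses well below that, estimate NALCN at −70 mV by driving force as 0.7 × D(−100), since contamination appears minimal at −100 mV. Confirm that D(V)/V levels off there. Otherwise, step further negative and consider the answer unresolved.

Report both measured and scaled currents. The scaled figure is rough and is no upper bound, because it assumes constant conductance. NALCN in cell lines can lose conductance with hyperpolarization, which could leave it nearly threefold low.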